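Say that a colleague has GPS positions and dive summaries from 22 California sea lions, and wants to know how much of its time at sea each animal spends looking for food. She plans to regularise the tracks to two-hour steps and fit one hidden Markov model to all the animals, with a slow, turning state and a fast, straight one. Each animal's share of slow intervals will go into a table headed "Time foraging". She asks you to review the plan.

Most people would start with these two states, and she should keep that fit as her baseline. However, it gives intermediate movement no state of its own. In grey and harbour seals, this leaves some slow, winding movement in transit, and a second search state raises an animal's labelled search by anything from almost nothing to over 40%. No single correction repairs so uneven a shift. Whether sea lions are affected is an open question, so she should check as follows.

1. Keep the two-hour steps and add two fixed states. Mark an interval unknown if the location gap exceeds six hours or the dive summary is missing. Mark it non-diving if diving occupies under 44.4% of it, a seal cutoff that she should match to her own tags and animals.
2. In momentuHMM, fit pooled models with two and with three movement states, using gamma step lengths and zero-mean wrapped Cauchy turning angles.
3. Keep the best of 25 random starts for each model, and decode with the Viterbi algorithm.
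4. Name the three states focused search, broad search and transit, in order of increasing step length and directional persistence.
5. Compare BIC, fitted distributions and mapped tracks. Look for heavily overlapping step distributions with two states, and for transit narrowing to fast, directed movement with three. A lower BIC does not establish a third behaviour, since a continuum of speeds could also produce it.
6. Most importantly, calculate every animal's search share under both models, and map the intervals that change label.

The table should be headed "Putative foraging" unless video or accelerometers confirm feeding attempts. If her conclusions survive the comparison, she can keep two states. If they change and the relabelled stretches are slow and winding, she should use three and list focused and broad search separately. If those stretches look unlike search, or she cannot inspect them, she should publish both budgets.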